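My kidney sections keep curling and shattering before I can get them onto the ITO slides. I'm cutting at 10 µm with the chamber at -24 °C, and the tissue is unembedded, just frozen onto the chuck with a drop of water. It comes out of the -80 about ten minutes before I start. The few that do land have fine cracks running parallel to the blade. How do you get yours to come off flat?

Your block is most likely too cold. Shattering with cracks parallel to the blade is typical, and ten minutes out of the -80 leaves the core well below chamber temperature. Set the chamber, and the specimen head if it's separate, to about -17 °C and let the tissue sit for 30 to 45 minutes. You can stay at 10 µm without embedding.

For a quick test, hold a gloved thumb on the block face for a few seconds, discard the first section and cut another. If that one is better, temperature is the cause. Warm a degree or two at a time, backing off if sections start to wrinkle or stick.

If warming changes nothing, suspect vibration. A single drop of water can let go, so build an ice collar around the base, tighten the clamps and move to a fresh blade. For any remaining curl, set the anti-roll plate barely beyond the blade edge and cut in one slow, even stroke.

To land them flat, ease each section onto a prechilled ITO slide with a cold brush, then warm the back with a finger. If they still break, try 12 to 14 µm or embed in 2% carboxymethylcellulose, avoiding OCT. Cracks already visible in the block probably date from freezing, so freeze the next kidneys over liquid nitrogen vapour.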